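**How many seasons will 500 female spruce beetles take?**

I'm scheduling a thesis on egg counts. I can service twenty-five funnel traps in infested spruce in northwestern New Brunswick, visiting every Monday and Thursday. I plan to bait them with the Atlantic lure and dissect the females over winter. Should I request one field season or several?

**Best answer**

Your timetable treats catch rate as fixed, when it depends on how convincing the bait is to that particular population. Pheromones vary with geography, and a standard mixture that misses the local one can stretch a short job into years.

With the Atlantic lure, expect only a handful of females per trap, so you would be planning on several seasons. The likely cause is its poor fit to eastern beetles' emissions.

Switch to MCOL, seudenol and spruce terpenes, omitting frontalin. This locally based blend brings roughly four to ten times as many beetles, although the gain in females is smaller and about three-quarters of the catch is male. At a cautious twenty females per trap, one season would just suffice. The evidence is thin, so run a few Atlantic traps alongside for comparison, and reserve a second season until you have early female counts from the new blend.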